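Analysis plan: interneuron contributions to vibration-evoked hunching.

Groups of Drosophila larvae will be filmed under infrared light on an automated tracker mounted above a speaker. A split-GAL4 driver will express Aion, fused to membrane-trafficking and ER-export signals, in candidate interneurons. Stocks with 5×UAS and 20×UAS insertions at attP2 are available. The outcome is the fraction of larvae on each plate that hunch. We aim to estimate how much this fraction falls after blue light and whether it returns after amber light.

The natural first choice would be the 20×UAS stock, analysed as light versus dark. However, trafficking signals reduce the expression needed, and excess opsin can impair behaviour before illumination. An impaired line may still respond to light, so that contrast cannot validate it. We will therefore treat 5×UAS as the default and analyse in the following order, with plates as replicates.

1. **Baseline.** For each stock, we will compare dark-reared, retinal-fed larvae with both parental controls and no-retinal siblings before any activating light. We will specify an acceptable difference beforehand and require the confidence interval to fall within it. This comparison decides which stocks go forward.

2. **Expression.** If a baseline is abnormal, we will exclude light leaks, including monitors and indicator lamps, and move to lower expression. We will adopt 20×UAS only if 5×UAS has a normal baseline but silences inadequately, and the stronger stock also passes step 1.

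3. **Inhibition.** We will apply 460 nm light at 0.08 mW/cm² for 30 seconds, treating controls identically. Dim light suffices because slowly closing channels accumulate in the open state. We expect reduced hunching, with some remaining.

4. **Duration.** Separate plates will be tested immediately and at 15 and 60 minutes. The open fraction follows roughly exp(−t/τ), with τ near 15 minutes, but behavioural recovery may lag and will be measured directly.

5. **Reversal.** Further plates will receive 595 nm light at 7 mW/cm² immediately after activation and then be tested.

A stock will be accepted if it matches controls beforehand, responds clearly less throughout the silencing interval, and recovers after the reset.

Evidence for the baseline defect is limited to one opsin in one circuit, and its cause is unknown. Step 1 will measure its size here. Because the vectors differ in other elements, we will not attribute any difference to UAS number alone.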